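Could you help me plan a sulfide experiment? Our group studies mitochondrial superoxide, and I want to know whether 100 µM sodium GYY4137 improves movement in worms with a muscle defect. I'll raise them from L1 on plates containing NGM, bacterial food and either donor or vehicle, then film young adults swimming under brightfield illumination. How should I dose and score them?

Dose on the growth plates as you intend. This donor can quench MitoSOX when both are on one plate, making dim worms misleading, but your plates contain no dye and your endpoint is movement.

Calculate the dose over the whole agar volume and match the vehicle. Transfer age-matched adults into M9 buffer, allow each the same settling time, and film for one minute at a constant temperature. Count thrashes blind to treatment, repeating with independently prepared plates. Go ahead and compare thrashing rates directly.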